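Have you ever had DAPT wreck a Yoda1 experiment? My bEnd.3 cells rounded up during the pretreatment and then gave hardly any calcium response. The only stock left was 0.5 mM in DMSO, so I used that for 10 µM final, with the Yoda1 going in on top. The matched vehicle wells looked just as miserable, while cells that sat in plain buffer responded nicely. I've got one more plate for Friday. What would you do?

The DMSO is almost certainly the culprit. Going from 0.5 mM to 10 µM is a 1:50 dilution, so the cells sat in 2% DMSO before the Yoda1 added more. That explains why the vehicle wells suffered equally while the buffer wells responded.

For Friday, I'd do this:

1. Buy or borrow DAPT and make a 10 mM stock (4.3 mg/mL in dry DMSO), so 10 µM brings only 0.1% solvent. Freeze the rest in small aliquots.
2. Keep the Yoda1 stock concentrated too, such as 5 mM for 5 µM final, and match total DMSO at 0.2%. Dilute it just before use and mix well, because it precipitates easily.
3. Premix the DAPT in warm medium or buffer so that neat DMSO never hits the cells. Pretreat for 30 to 60 minutes, overlapping with dye loading if convenient, and keep it present during recording.
4. Test a few wells first, comparing the Yoda1 response after plain buffer and after the new vehicle. If both stay flat and respond similarly, carry on.
5. Run vehicle and DAPT, each with and without Yoda1, at least in triplicate. Finish with ionomycin to confirm that the cells loaded and can report calcium.

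If you can't get new DAPT in time, use the old stock at 1 µM, which gives 0.2% DMSO before Yoda1. That often inhibits gamma-secretase substantially, though a negative result would be less convincing without a cleaved Notch1 blot. If the cells still round up in the lower vehicle, try a fresh bottle of DMSO and pretreat in culture medium.

Expect most of the calcium response to survive DAPT once the cells are healthy, since Notch cleavage is generally placed downstream of Piezo1 calcium entry. At 10 µM, DAPT may itself trim that entry, so check your traces before attributing a modest downstream loss to Notch. If you have spare wells, collect RNA after two to three hours of Yoda1 for Hes1 and Hey1, where DAPT should have a larger effect.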